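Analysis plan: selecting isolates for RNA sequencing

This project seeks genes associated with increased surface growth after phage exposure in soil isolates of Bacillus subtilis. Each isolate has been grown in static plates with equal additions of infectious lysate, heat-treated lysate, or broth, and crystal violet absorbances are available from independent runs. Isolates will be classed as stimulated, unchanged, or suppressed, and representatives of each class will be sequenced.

Classes will be assigned from 100 × (infectious − broth) / broth, calculated from blank-corrected means per isolate and run. Heat-treated lysate will not serve as the denominator, because it can promote biofilm itself. Stimulated isolates could then appear unchanged, and unchanged ones suppressed, sending the wrong isolates for sequencing. Its effect will be a separate outcome, 100 × (heated − broth) / broth. Because the evidence for such promotion is narrow and conflicting, the analyst will check heated/broth for every isolate and flag consistent departures from one.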